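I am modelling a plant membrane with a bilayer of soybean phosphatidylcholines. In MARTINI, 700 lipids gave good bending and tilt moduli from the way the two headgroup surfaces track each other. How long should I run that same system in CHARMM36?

Check its width first, because running longer cannot add wavelengths. Leaflets track each other only below a wavevector qd that depends on the model: about 0.82 nm⁻¹ for CHARMM36 DPPC, versus 1.1 in MARTINI. Atomistic DPPC needs around 1,800 lipids and microsecond-scale runs to approach 5% precision. Your mixture may differ, so start there and test. Fit the leaflets' height cross-spectrum C to L²q⁴C/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴], with L the box width, freeing qd and both moduli. Enlarge unless at least four distinct nonzero wavevector magnitudes lie below 0.9qd.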